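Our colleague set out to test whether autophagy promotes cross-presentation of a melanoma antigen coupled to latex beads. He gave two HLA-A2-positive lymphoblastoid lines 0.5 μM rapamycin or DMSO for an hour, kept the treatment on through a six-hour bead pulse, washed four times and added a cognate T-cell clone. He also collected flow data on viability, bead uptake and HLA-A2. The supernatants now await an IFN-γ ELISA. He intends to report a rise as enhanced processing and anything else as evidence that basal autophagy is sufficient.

Neither conclusion would follow, and he should anticipate a fall. Lymphoblastoid cells exposed to rapamycin can draw weaker responses even when loaded with an epitope that requires no processing. Extensive washing may not prevent this, and unremarkable flow data would not exclude it.

The main repair is to rerun the assay with that minimal peptide beside the beads, in both lines, under DMSO and every rapamycin concentration used. He should first adjust the two antigens to give similar, submaximal IFN-γ. Saturating peptide could look unaffected and make a general loss seem specific to beads.

Each run then yields a ratio for each antigen, R = rapamycin response / DMSO response, and a contrast, D = ln(R for beads) − ln(R for peptide). Provided general suppression acts proportionally on both, it lowers the ratios and leaves D near zero. He must test D itself, because significance in only one arm does not show that the arms differ. Only a difference beyond what uptake explains belongs to processing.

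A pilot should set the replication. With a target log effect d and its between-experiment standard deviation s, about 8(s/d)² + 2 independent runs give 80% power at two-sided α = 0.05. He should base this on ln(R) for the overall decline and on D for processing.

To examine carryover, he should add medium conditioned by washed, treated cells to the clone while untreated, peptide-loaded cells stimulate it.

Finally, he needs another perturbation, again with uptake and surface MHC-I measured. Starvation may simply deliver more beads. Inhibitors can suppress peptide responses too, and 2–5 mM 3-methyladenine can reduce MHC-I or uptake. An incomplete ATG5 knockdown that changes nothing is weak evidence.

The expected fall rests on a single laboratory's work with one epitope. His pilot must verify it, and a fall would not settle whether autophagy contributes.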